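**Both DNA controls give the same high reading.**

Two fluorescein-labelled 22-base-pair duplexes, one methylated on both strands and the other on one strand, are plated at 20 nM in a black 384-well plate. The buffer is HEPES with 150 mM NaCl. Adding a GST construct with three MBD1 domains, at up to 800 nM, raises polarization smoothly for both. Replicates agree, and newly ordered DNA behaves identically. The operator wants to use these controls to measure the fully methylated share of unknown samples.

**Cause.** Polarization rises whenever bound protein slows a probe's rotation, whether or not the protein has recognized a methyl group. Linking three MBD1 domains increases the signal, but probably also strengthens electrostatic attraction to DNA in general. At 150 mM NaCl, this construct shows almost no methylation preference. Replacing the DNA or adding replicates cannot restore it.

**Remedy.** Try 400 mM NaCl together with 1.5 µM protein. Both changes matter. A modest salt increase may leave too much nonspecific binding, while high salt with too little protein may leave both probes mostly free.

1. Prepare 20 mM HEPES, pH 7.4, containing 0.5 mM EDTA and 0.5 mM DTT. Make versions with 150, 250, 300 and 400 mM NaCl, going higher if necessary.
2. In each buffer, titrate protein against each duplex separately. Keep DNA at 20 nM and continue to several micromolar protein.
3. Fit the two dissociation constants and calculate r = Kweak/Ktight. Pick a buffer where r is large and the fully methylated curve still approaches its plateau.
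4. Set protein near √(Kweak × Ktight). With simple binding and excess protein, the usable fraction of the polarization span is (√r − 1)/(√r + 1). Tenfold selectivity gives about half the span, and hundredfold gives about four fifths.
5. Mix the controls to cover 0–100% fully methylated DNA. Wait 10–15 minutes, read, and verify linearity before interpolating unknowns.

**If the unknowns are DNMT1 reactions.** Leave NaCl out during catalysis, because it inhibits the enzyme. Finish by adding one volume of 3 µM binding protein in 800 mM NaCl. Check any inhibitor for interference using equal parts substrate and product without enzyme.

**Limits.** Laboratories have not all seen the same behaviour, and this recipe derives from a single DNA sequence, so confirm it with your own paired titrations. It is unknown whether competitor DNA could replace high salt. Repeat the optimization after any construct change.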